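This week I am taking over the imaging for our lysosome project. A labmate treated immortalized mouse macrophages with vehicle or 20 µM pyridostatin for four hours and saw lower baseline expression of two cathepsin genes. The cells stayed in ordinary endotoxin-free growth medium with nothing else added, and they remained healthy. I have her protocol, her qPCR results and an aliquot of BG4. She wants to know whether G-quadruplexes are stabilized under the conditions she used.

Can I simply reproduce her treatments on coverslips? That would be risky if her assay involved LPS given before or together with pyridostatin. LPS can then cancel the rise in BG4 staining, and a functional effect can sit beside an unchanged image. Her cells, though, received only compound or vehicle in endotoxin-free medium. There is no LPS to interfere, so copying her conditions is the right design.

I will proceed in the usual way.

1. I will seed the same line on coverslips at her density, using her medium.
2. I will add 20 µM pyridostatin or an equal volume of vehicle for four hours. Her cells were healthy under these exact conditions, so the dose can stand.
3. I will fix, permeabilize and stain both groups side by side, including a coverslip without BG4 to reveal background from the detection antibodies.
4. I will choose fields using the DNA counterstain and image everything at the same settings, avoiding saturated pixels.
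5. I will outline the nuclei, measure BG4 intensity in each, and average the values for each condition.
6. I will do this in three independent experiments and divide the pyridostatin mean by the vehicle mean within each. The experiments are my replicates, however many nuclei I collect.

If the ratios consistently exceed one, I can tell her that the staining supports stabilization at the dose and time used for her qPCR. If they hover around one and the stain is working, I will report that we detected no increase. Neither outcome calls for stimulated groups or a different treatment schedule.

My summary will keep to the question she asked. Brighter nuclei would not prove that quadruplexes lower cathepsin expression, and a whole-nucleus measurement cannot say what happens at those two genes. I can seed the first coverslips this afternoon.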